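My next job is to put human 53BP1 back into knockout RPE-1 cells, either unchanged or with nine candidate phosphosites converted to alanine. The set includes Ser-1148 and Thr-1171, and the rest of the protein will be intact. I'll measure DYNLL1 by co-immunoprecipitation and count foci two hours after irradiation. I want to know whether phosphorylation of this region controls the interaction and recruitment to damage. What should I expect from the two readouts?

I expect less DYNLL1, with some remaining, and foci that may look normal. Thr-1171 sits inside the second anchor, so changing it costs binding. Ser-1148 is five residues upstream of the first anchor, but alanine there costs a little too, and the losses combine. Both substitutions probably weaken the sites directly. Binding doesn't require phosphate, although basal phosphorylation could contribute. My nine-site mutant alone can't separate those possibilities, so I need a fuller panel.

First, I'll map the predicted footprints. DYNLL1 grips about eight residues, so I'll mark each three-residue anchor, at least five residues upstream and a small margin downstream.

Second, I'll make the substitutions within those stretches individually and together. The comparisons will be the parent and a construct with all three residues of both anchors changed to alanine, which abolishes binding.

Third, I'll measure binding per unit of 53BP1 after phosphatase or mock treatment, verifying that dephosphorylation is complete. A mutant still below the treated parent tells me the residue itself matters. A parent that drops to meet an unchanged mutant tells me phosphate at that site probably matters.

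Fourth, assuming the flanking loss shows up, my first redesign will mutate only sites outside the footprints. My boundaries are estimates, so I'll confirm it binds normally, and I'll draw no conclusions about sites I kept.

Finally, I have to think about the foci. With the oligomerization domain intact, they form even when both anchors are disabled. Without that domain's function, the Ser-1148/Thr-1171 double mutant loses nearly all of them. I'll add that sensitized backbone, provided its own parent still makes foci in my cells, and I won't assume Ser-1148 alone causes a functional defect.

I'll order the single mutants, the double and the anchor control together with the nine-site construct.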